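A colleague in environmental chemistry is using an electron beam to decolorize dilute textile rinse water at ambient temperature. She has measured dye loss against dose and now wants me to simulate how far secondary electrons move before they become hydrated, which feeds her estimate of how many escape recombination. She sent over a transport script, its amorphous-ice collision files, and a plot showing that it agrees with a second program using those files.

I should switch the elastic scattering to liquid-derived mean free paths and their companion angular distributions before calculating anything. Her sample is essentially liquid water, where ice values preserve an electron's heading for too long. That exaggerates separations, most seriously under 20 eV, and would make escape from recombination look too easy. Scaling those values up cannot work across all energies, and two programs sharing them can agree while both are wrong.

The vibrational files can stay. I will turn the microjet-based paths into cross sections through σ_el = 1/(nλ_el), with 33.4 molecules per nm³ for n. Each collision gets a uniform azimuth and a polar angle from the inverted cumulative distribution of (dσ/dΩ)sin θ. Recovering the liquid momentum-transfer cross section from σ_el(1 − ⟨cos θ⟩) will test my coding.

This has not worked equally well in every lab. Before she uses my numbers, I will compare them with photoinjection distances below 2.5 eV, the roughly 7–8 nm root-mean-square radiolysis separation at 8–14 eV, and approximate slowing-down ranges above several hundred eV.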